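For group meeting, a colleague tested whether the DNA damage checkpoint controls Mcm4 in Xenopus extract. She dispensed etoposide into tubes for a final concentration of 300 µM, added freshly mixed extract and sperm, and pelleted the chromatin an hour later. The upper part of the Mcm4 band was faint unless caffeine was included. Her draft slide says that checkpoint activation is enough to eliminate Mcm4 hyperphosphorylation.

The drug reached the sperm before they had decondensed. That traps topoisomerase II, restricts nuclear growth and reduces bound Cdc7 without involving the checkpoint. Since Cdc7 is usually in excess, her faint band probably required this deficit together with checkpoint-driven dephosphorylation. Caffeine rescue cannot justify "enough."

She should repeat the experiment, adding etoposide about 30 minutes after sperm, once nuclei are visible, and verify checkpoint activation. Results elsewhere are mixed, so she should keep time-zero tubes and compare nuclear size, Cdc7 and Mcm4, each with and without caffeine.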